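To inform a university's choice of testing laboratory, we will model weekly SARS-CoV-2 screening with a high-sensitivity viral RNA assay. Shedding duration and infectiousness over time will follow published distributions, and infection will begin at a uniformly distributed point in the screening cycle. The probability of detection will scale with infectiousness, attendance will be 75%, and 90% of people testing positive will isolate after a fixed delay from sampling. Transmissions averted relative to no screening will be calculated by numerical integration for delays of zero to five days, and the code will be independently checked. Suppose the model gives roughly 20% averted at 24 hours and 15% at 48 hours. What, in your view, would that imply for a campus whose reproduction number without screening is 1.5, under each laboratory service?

Screening prevents only the transmission that would have occurred after isolation begins. Weekly sampling catches many people partway through their infectious period, and each day awaiting a result uses up more of what remains.

A sensitive assay also detects RNA after infectiousness has waned, so does tying detection to infectiousness distort the comparison? Those late positives would have to carry appreciable future transmission, and they have almost none left. Including them would raise the number of cases found while barely changing transmission averted at either delay. The benefit of speed comes from isolating people who are still infectious.

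The 24-hour service would therefore reduce the reproduction number to about 1.5 × 0.80 = 1.20, and the 48-hour service to about 1.5 × 0.85 = 1.28. The faster laboratory is preferable, other things being equal, but outbreaks would still grow under both. Getting below 1 requires averting more than a third of transmission, so the campus would also need more frequent testing, better attendance or other controls.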